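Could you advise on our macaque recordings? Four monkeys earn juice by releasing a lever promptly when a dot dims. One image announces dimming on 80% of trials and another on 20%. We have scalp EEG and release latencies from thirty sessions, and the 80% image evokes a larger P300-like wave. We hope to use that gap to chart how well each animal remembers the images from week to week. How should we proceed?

First establish what the gap measures, because a sated monkey might remember perfectly yet stop preparing, flattening your curve. Within each animal and session, match trials from the two images on latency, at tolerances of 5, 10 and 15 ms, and average the high-minus-low amplitudes. Then, for the 80% image alone, compute fastest-third minus slowest-third amplitude. A gap that vanishes with matching but returns with speed points to cue use, so memory would need separate choice trials. Human findings are inconsistent and may not transfer, so check each monkey.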